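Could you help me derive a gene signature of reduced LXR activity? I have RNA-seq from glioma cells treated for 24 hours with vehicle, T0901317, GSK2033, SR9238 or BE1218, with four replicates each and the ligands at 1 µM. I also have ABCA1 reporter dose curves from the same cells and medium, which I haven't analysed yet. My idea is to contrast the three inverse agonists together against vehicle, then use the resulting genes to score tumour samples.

A quick pooled contrast could build LXR activation into your signature of reduced activity, weakening real hits and distorting every tumour score. BE1218 shares a label and scaffold with GSK2033 and SR9238, but in astrocytoma cells it partly turns on the ABCA1 reporter that they turn down. Support for this is limited, so test it with your curves first.

1. For each ligand, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) across the curve.
2. Read the value at 1 µM, matching your sequencing. Call positive responses inducing and negative ones suppressing, unless they fall within replicate error of zero.
3. Compare these calls with ABCA1 counts and viability. If you can, add SRC1 recruitment to LXRβ by TR-FRET as supporting evidence.
4. Contrast each compound separately with vehicle, since direction at ABCA1 does not guarantee direction at other promoters.
5. Build the signature from changes shared by confirmed suppressors. If BE1218 induces, keep it as a separate intermediate condition.

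Before calling those genes LXR-dependent, remember that GSK2033 reportedly also activates PXR, FXR and RXR, and T0901317 activates PXR.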